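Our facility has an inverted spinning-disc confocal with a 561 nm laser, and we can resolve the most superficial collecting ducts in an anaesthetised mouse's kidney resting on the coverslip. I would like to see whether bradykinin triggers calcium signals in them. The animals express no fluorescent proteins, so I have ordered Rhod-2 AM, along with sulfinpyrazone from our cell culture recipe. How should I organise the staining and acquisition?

Make room for a micromanipulator, because dye delivery matters most here, whichever microscope you use. Rhod-2 AM placed beneath the capsule stains proximal tubules and almost entirely misses collecting ducts, and your sulfinpyrazone will not fix that.

1. While the kidney surface is accessible, give a filterable green tracer intravenously and note the late-filling distal segments.
2. Puncture these tubules, or the interstitium next to them, with a sharp micropipette. Slowly deliver dye at several sites, starting at 100–200 µM in saline from DMSO stock. A capsular blister means you are too shallow.
3. After about 30 minutes, turn that surface onto the coverslip. Require flowing ducts whose own cytoplasm is brighter than in uninjected areas. Reject injured or speckled cells.
4. Acquire one frame per second for equal periods before and after bradykinin or vehicle. Flowing ducts can produce roughly threefold spikes unprompted, so test whether average signal and spike frequency change more than with vehicle, counting mice as replicates.
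5. End with local ATP to verify that silent cells can respond.

Support for this loading route is only qualitative, so check labelling and bleaching in a full-length pilot.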